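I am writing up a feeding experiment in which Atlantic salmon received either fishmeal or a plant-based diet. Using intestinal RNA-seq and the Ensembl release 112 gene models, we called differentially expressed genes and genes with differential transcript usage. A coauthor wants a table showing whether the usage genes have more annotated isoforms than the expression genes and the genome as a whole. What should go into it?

Your table needs a column for genes with "ten or more" transcripts. Tally the unfiltered gene models first, and you should find that counts end at ten. The cause is unconfirmed but looks technical, and independent long reads would help you check it.

Taking those tens literally can mask a difference. If a fifth of a set sat at ten and each lacked three isoforms on average, its mean would be short by 0.2 × 3 = 0.6. The annotation reveals the fraction but never the number missing.

For every set, including the background, give the fraction at ten and then the mean with those genes excluded. Head that column "mean among genes below ten", because exclusion lowers the means and is no proven correction. Leave your expression and usage calls intact.

Replace the whole genome with genes eligible for each test. Usage requires at least two isoforms, which by itself favours that list.

Finally, report permutation Wilcoxon tests within expression strata, both dropping the tens and retaining them as ties. Flag any conclusion that changes as dependent on those ambiguous genes.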